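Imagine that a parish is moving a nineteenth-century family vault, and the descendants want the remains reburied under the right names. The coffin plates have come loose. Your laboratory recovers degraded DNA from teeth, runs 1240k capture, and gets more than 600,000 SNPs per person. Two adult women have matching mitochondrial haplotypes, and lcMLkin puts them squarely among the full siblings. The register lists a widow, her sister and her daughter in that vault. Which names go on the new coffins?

Look at how these women share DNA along their chromosomes before you name anyone. The sibling label rests on k0, the estimated fraction with no allele inherited in common, and lcMLkin can push it high enough to disguise a mother and daughter, even with this many SNPs. We do not know how frequently that happens, and you may get no warning.

So impute each woman separately with GLIMPSE, run ancIBD, and count and sum the segments over 12 cM. A mother and daughter give you a few enormous pieces spanning nearly all the autosomes. Sisters give you more pieces, totalling around three quarters.

Then, without imputation, plot their pseudo-haploid mismatch rate in windows. Call the rate for unrelated people b. Begin at one megabase and widen until the sampling error is well under a quarter of b. Sisters step between b, 0.75b and 0.5b, while mother and daughter hold steady at 0.75b.

When the two pictures agree, believe them over the cluster. When they don't, tell the descendants that the exact relationship is unresolved. Either way, deciding which woman is which takes further evidence.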